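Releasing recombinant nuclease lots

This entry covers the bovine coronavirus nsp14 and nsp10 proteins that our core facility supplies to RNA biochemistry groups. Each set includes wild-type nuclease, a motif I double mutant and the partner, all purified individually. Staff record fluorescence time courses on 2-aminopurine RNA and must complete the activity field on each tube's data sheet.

1. Set zero with RNA lacking enzyme. Evidence on whether related mutants are inactive is mixed, so this one needs testing.
2. Assay every protein alone, then each nuclease with nsp10, at matched concentrations. Comparable activity in one component suggests contamination, whereas activity only after mixing supports intrinsic catalysis but cannot exclude wild-type carryover.
3. Keep reading long after wild type levels off, because a lag can resemble inactivity.
4. Cross-check by gel or FRET, since assays may disagree.
5. Enter "detected" or "not detected" with conditions and detection limit, because "inactive" claims more than you measured.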